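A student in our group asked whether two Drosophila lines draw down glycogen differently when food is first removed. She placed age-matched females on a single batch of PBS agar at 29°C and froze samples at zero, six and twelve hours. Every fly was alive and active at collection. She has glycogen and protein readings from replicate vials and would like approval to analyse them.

Most people would normalise glycogen to protein and compare the declines, and that is right here. PBS agar becomes a problem in prolonged starvation, when flies can die before their reserves require and survival is mistaken for the duration of those reserves. Agar with holidic salts, metals and buffer suits that work.

She collected living flies within twelve hours and measured their stores directly under matched conditions, so early death cannot have affected her data. She should fit line, time and their interaction, treating vials as replicates, and report the interaction as the difference in early glycogen use.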